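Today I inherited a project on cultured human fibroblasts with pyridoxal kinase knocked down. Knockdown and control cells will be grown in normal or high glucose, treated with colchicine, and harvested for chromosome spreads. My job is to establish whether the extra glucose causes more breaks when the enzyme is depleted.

I cannot assume equal arrest. In fly brains mutant for this enzyme, 1% glucose leaves some 40% of mitotic cells with spindles after colchicine. Having 1.7 mM tyrosine present throughout roughly halves this, apparently without altering breakage. That may not carry over to fibroblasts, so I will first stain each colchicine-treated group for tubulin and look for anaphases. Only if spindles persist will I try tyrosine in all groups, comparing breakage with and without it. Pyridoxal phosphate belongs only in rescue controls, since it could suppress the breaks I am counting.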